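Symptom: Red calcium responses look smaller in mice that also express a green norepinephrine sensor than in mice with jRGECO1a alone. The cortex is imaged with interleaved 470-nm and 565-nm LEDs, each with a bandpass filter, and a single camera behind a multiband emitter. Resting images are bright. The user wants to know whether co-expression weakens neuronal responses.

Possible cause: Green fluorescence is raising the red baseline and shrinking ΔF/F. A phosphor-converted 565-nm LED has a secondary peak near 425 nm that can slip through its bandpass and excite the green sensor. The multiband emitter admits the resulting fluorescence.

Remedy: Fit a 450-nm longpass after that LED. Compare 565-nm frames from a green-only specimen before and after fitting it. If they dim by more than the filter's normal transmission loss, repeat the affected recordings. Do this before interpreting red amplitudes or using red frames for unmixing.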